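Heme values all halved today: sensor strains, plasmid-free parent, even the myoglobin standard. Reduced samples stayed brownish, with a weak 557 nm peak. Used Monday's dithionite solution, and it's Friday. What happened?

Your dithionite has almost certainly gone off. It oxidises within hours in aerated solution, so Monday's stock left much of the heme unreduced, giving the brown colour and weak 557 nm peak. The myoglobin falling too puts the fault in the assay rather than your strains.

1. Add a few grains of solid sodium dithionite to a myoglobin cuvette. It should turn reddish pink, with a sharp peak at 557 nm and a smaller one near 525 nm. Rescan with a little more until the peak stops growing.
2. If that fails, try an unopened bottle, since the powder also dies when damp.
3. If it is still weak, remake the pyridine/NaOH, aiming for about 20% pyridine and 0.1 M NaOH in the cuvette, and test it on fresh standard.

Once the standard reads normally, rerun fresh aliquots of your samples, because heme degrades while standing in alkali. Cap the cuvettes, mix gently and read within a few minutes, using 34.7 per mM per cm at 557 nm for reduced heme b.

Don't double today's numbers or normalise them to the standard, as partial reduction varies between cuvettes, and check the standards from any runs since Tuesday. For next time, keep small, dry, preweighed portions of dithionite and dissolve one just before use.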